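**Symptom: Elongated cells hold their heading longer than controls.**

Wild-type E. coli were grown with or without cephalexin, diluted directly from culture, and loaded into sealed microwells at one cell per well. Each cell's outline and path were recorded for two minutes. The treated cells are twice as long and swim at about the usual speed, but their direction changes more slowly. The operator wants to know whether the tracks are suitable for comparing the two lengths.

**Assessment:** Cephalexin elongation can increase aggregation mediated by Antigen 43. This confounds length comparisons in crowded suspensions, where cells meet and stick, and is remedied by using a validated Δflu strain throughout. Here each well holds a single cell, which has no neighbor to bind. No deletion is needed.

**Action:** Analyze the existing tracks normally. Calculate each cell's directional autocorrelation, extract its decay time, and compare the groups in wells of identical geometry. Report the result as a property of isolated swimmers.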